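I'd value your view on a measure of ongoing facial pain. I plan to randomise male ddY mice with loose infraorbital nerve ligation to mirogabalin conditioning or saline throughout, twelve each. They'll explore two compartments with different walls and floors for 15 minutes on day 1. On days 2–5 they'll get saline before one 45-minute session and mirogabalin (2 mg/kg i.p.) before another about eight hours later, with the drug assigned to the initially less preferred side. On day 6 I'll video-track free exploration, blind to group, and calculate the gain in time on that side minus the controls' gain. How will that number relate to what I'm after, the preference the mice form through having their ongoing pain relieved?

The preference begins with drug reaching its target, relief being felt in one compartment, and the mouse linking the two. Timing could lose some of that link, because gabapentinoid analgesia builds gradually and may peak back in the home cage. Intraperitoneal absorption is quick, however, and 45 minutes should capture the onset. Running saline first leaves about 16 hours before the next saline session, so little relief should carry over to the wrong side. Relief felt elsewhere would weaken the preference formed, but the test would still measure that preference fairly.

The association could also acquire a second source if mirogabalin is rewarding in itself, which saline controls would not remove. To change the reading, this dose would have to produce a sizeable preference in pain-free mice. Gabapentinoids can be rewarding at high doses, but at modest analgesic doses they generally condition a preference in injured animals and little or none in uninjured ones. At 2 mg/kg, mirogabalin is at the low end of dosing, so direct reward is unlikely to contribute much. Sham-operated mice conditioned identically would confirm that.

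Finally, the memory becomes time spent on day 6, when the drug has largely cleared and sedation should not affect exploration. Time on the initially less preferred side tends to rise anyway through habituation and regression to the mean. That rise could be substantial, but the randomised controls share it, along with the injury, injections and session times. Provided they are also scored on their initially less preferred side, subtraction removes it.

The difference in gains should therefore approximate the preference formed through pain relief, with no large bias expected in either direction. A positive value is reasonably read as relief of ongoing pain, expressed in seconds of learned preference, although it is not a direct scale of pain intensity.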